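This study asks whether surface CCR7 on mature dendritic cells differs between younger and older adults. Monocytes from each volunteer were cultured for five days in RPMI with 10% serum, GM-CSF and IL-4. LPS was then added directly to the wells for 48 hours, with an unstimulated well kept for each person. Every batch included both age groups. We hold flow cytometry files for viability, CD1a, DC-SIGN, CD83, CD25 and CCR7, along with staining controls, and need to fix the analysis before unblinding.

We first considered whether the culture medium could distort the endpoint. When monocyte-derived dendritic cells are matured with TNF-α alone, remaining IL-4 suppresses CCR7 and has to be washed out beforehand. These cultures were matured with LPS, under which IL-4 has little or no effect on CCR7. Adding the stimulus to the existing wells was therefore appropriate, and the standard analysis will proceed.

1. With age labels concealed, we will check compensation and acquisition stability. Exclusion rules for poor viability and low event counts will be set before groups are revealed.
2. We will gate single, live cells and confirm dendritic cell identity using CD1a and DC-SIGN.
3. Positive gates will be drawn from the staining controls, using the same rule in every batch.
4. Each stimulated sample will be compared with its unstimulated partner for CD83 and CD25 to document maturation. A weak response alone will not justify exclusion, since it could reflect age.
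5. The primary endpoint will be the percentage of CCR7-positive dendritic cells after LPS. Median CCR7 fluorescence and the change from the unstimulated well will be secondary endpoints.
6. Any technical replicates will be averaged, so that each volunteer contributes one value.
7. We will fit a linear model of the form CCR7 percentage = intercept + age group + batch + error. We will inspect the residuals and, if the assumptions fit poorly, also run a permutation test that shuffles age labels within batches.
8. We will report the adjusted difference with its 95% confidence interval and plot every volunteer. Tests of secondary endpoints will receive a Holm correction.

No repeat cultures or adjustment for IL-4 are needed. The conclusion will concern surface CCR7 after LPS stimulation in vitro.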